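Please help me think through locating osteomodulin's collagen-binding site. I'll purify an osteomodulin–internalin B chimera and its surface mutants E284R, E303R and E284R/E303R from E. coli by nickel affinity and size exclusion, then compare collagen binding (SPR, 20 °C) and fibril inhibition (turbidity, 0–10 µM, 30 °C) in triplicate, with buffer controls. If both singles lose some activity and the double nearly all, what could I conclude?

If the site assignment proved wrong, the step unseen by buffer controls would be the mutagenesis itself, since damaged protein would fail both assays. However, surface glutamate substitutions are usually well tolerated in a leucine-rich repeat fold, size exclusion removes aggregates and exposes gross misfolding, and 20–30 °C is mild. Nearly complete inactivation by this route would require most of the purified double mutant to be structurally disrupted. That is unlikely if it elutes like the parent, and circular dichroism with a thermal melt would readily confirm it.

A second possibility is a general charge effect, because the double mutation shifts net charge by four units. Collagen carries little net charge near neutral pH, so at physiological salt a local interaction is a likelier cause of near-total loss. An equivalent pair of reversals on a distant surface would test this.

The reasonable conclusion is that E284 and E303 both contribute to collagen binding and probably lie in or beside the binding site, most likely through electrostatic interactions. The parallel loss of fibril inhibition indicates that the same binding underlies that activity. The data would not establish individual salt bridges or the full extent of the site.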